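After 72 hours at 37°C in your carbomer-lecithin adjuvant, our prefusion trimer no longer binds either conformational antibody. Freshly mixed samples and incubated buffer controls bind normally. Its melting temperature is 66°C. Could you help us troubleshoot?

The likeliest explanation is that the warm adjuvant is breaking down your trimer. Carbomer-lecithin can abolish binding to unfixed HIV Env within three days at 37°C, even with a melting temperature like yours. The mechanism is unknown, and other trimers may differ. Your controls argue against heat alone or immediate assay interference. Gradual masking by the adjuvant, a pH shift and proteolysis are also possible.

I'd check them in this order:

1. Measure the pH of fresh and incubated mixtures. Carbomer is acidic and can overwhelm a weak buffer. If the pH has shifted, try 20 to 50 mM HEPES at your protein's preferred pH, usually around 7.4.

2. Repeat the binding assay with an antibody to a linear epitope or tag, and a postfusion- or open-form-specific antibody if available. Retained linear binding or increased postfusion binding supports a conformational change. Loss of every signal suggests degradation, aggregation or masking. Run a native gel too, since trimer can disappear without open forms appearing.

3. Run the whole, unspun mixture on reducing SDS-PAGE. New fragments indicate proteolysis, which calls for repurified protein and sterile handling.

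4. If the protein is full length but undetectable, try releasing it with about 0.5 M NaCl and mild nonionic detergent, treating the controls identically. Restored conformational binding indicates masking, so the assay may be all that needs changing. A negative result is inconclusive.

5. Compare 0, 2, 6, 12, 24, 48 and 72 hours at 4°C, room temperature and 37°C, using your current adjuvant concentration and half of it. Stagger the starts to assay everything together, and avoid freezing the mixtures.

For now, store the components separately, mix just before dosing and keep the mixture cold. A small immunization pilot with a prefusion-specific or neutralization readout is still reasonable, since this stress test doesn't reproduce the injection site. If binding disappears too quickly despite correct pH, screen a saponin adjuvant, which tends to be gentler on Env, or a squalene emulsion. Alternatively, try mild cross-linking (0.5 mg/mL protein, 5 mM glutaraldehyde, five minutes at room temperature, quenched with 50 mM glycine, pH 7.5), then repurify and recheck epitopes. Retest any change in adjuvant, including stabilizing mutations, since melting temperature won't reliably predict survival.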